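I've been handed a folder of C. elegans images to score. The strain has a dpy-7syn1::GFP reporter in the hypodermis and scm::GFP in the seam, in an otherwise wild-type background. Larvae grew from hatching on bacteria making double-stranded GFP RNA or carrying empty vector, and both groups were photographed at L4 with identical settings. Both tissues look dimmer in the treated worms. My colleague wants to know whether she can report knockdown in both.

Is there any reason to doubt the seam result? I would expect a bright seam if the silencing RNA came from an intron-spaced hairpin transcribed in the hypodermis under dpy-7syn1. That arrangement can act locally despite intact systemic RNAi, although labs have mixed results on spread and I would check it with reporters in both tissues.

These worms ate their double-stranded RNA, however. It enters through the gut and is distributed through the body. Here dpy-7syn1 merely drives a reporter and has no bearing on where the trigger goes. With no hypodermal hairpin, dimming in both tissues is the ordinary outcome of feeding RNAi.

I'll score the folder as usual. I'll confirm that the images are unsaturated, subtract background, and compare each tissue with the same tissue in the empty-vector group, treating each worm as one observation. I have no need for a promoter swap or a sid-1 cross. If the measurements bear out the visible difference, she can report knockdown in both tissues.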